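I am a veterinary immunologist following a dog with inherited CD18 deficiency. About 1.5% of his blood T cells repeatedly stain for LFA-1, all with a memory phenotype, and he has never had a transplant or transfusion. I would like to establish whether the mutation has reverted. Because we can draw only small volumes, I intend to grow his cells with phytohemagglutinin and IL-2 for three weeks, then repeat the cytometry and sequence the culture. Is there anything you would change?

Yes, do both measurements before any culture. In people with this defect, rare revertant memory T cells can fail to proliferate while deficient cells expand normally. If your dog's cells behave likewise, 50-fold growth would leave about 0.03% positives, and you could wrongly dismiss a real reversion.

Stain the next draw for LFA-1 alongside memory and T cell lineage markers. Sort positives and negatives straight into lysis buffer, amplify the region around the mutation, and sequence both. Look for compensating changes as well as the normal sequence. This needs few cells, so small draws are workable. Do not plan on growing the sorted positives, since purity will not make a nondividing cell divide.

The human evidence is thin, and it may not carry over to dogs. You can check with a small division-dye culture and cell counts, comparing his positive and negative memory cells with those of a healthy dog. If you still make a line, restain it at the end. A negative line gives you deficient material but cannot exclude mosaicism.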